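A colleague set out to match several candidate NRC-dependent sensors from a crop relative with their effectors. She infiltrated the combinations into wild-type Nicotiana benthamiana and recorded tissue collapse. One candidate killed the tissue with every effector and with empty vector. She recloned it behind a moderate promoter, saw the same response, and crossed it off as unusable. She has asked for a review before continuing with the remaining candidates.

The discarded candidate should go back on the list. A genuine resistance protein can trigger the NRC helpers of N. benthamiana with no effector present, even at moderate expression. Changing the promoter left that pairing untested.

She should first compare the sensor alone in wild-type and nrc2/3/4 leaves. Survival of only the knockout points to the native helpers. She should then work in the knockout, because supplying another helper does nothing to remove those already in wild type.

The replacement should be an NRC from the crop relative that causes no death alone or with her sensor, yet works with an established sensor and effector pair. Donor NRC2 is the first choice if the sensor uses NRC2. Some donor helpers also fire without an effector, and the evidence for this remedy is narrow, so her own pilot must decide.

She can then deliver sensor, validated helper and single effectors together at a starting OD600 of 0.2 and read the leaves after three days. She should include a no-effector spot and the established pair, both with helper, and check that hits leave an unrelated sensor silent.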